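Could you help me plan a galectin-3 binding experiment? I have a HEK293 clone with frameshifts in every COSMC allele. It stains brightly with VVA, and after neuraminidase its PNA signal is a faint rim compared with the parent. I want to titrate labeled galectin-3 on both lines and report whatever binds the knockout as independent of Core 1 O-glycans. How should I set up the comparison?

First make a verified C1GALT1 knockout and use that as your Core 1-free reference. Your faint rim may be real Core 1, because COSMC2, once presumed a pseudogene, appears to chaperone C1GALT1 inefficiently when COSMC is gone. Frameshifts cannot exclude this. The evidence rests on lectin staining, so check your clone by comparing both knockouts with PNA flow cytometry after neuraminidase. Any excess over the synthase knockout probably represents Core 1. Then titrate galectin-3 on all three lines, and call only the binding that survives C1GALT1 loss independent of Core 1.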